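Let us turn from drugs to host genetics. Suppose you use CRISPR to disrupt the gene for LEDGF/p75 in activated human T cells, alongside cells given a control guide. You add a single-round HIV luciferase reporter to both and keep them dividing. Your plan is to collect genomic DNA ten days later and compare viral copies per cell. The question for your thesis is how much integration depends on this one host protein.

Think about which cells will have descendants in that tube. LEDGF/p75 guides integration into active genes, so removing it can leave proviruses both fewer and quieter. Now, primary T cells that express the reporter seem to be outgrown by their neighbors. Your control culture would shed proviruses, your edited culture would keep more of its own, and the gap could close or reverse. You might dismiss a protein that really matters.

Instead, sample around day 3. Use nested Alu-LTR qPCR, which selects for integrated DNA, and normalize to a single-copy gene. Edited divided by control gives your estimate of residual integration.

Then measure both cultures again around day 7, and divide each late value by its own early value. If edited cells retain twice the fraction that controls do, waiting has doubled your apparent residual integration. Changed integration sites may alter assay efficiency, but that should largely cancel within each retention ratio.

We are extending an inference from drug experiments in few donors, so that second measurement is your test of whether it applies.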